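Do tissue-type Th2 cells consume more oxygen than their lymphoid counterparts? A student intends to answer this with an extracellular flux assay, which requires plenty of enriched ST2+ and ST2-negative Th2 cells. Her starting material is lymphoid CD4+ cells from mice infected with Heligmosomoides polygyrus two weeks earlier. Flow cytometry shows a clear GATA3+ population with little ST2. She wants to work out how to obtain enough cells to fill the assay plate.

Her ST2+ yield equals live cells multiplied by the fraction that are GATA3+ST2+FOXP3−. That fraction depends on priming followed by a tissue signal. Infection supplied the priming, which explains the GATA3 and makes IL-4 and anti-IFN-γ unnecessary. Conventional expansion with anti-CD3/CD28 shrinks the fraction, and growth does not compensate, so yield falls even with IL-33.

It follows that she should omit those antibodies, culture for five days in human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), and then enrich both populations. TSLP increases yield only together with IL-25 (25 ng/mL each).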